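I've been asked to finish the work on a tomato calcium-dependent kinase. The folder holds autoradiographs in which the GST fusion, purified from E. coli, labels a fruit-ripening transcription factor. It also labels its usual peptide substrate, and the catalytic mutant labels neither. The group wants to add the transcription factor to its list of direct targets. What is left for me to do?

These bands arise from everything in the tube: kinase, GST and whatever copurified. Such a preparation can label an extra protein while treating its usual substrate normally. The mutant would lose both activities, so it cannot reassure me.

I'll cleave half a batch, remove GST and protease, and mock-treat the rest. Then I'll assay both substrates with equimolar enzyme in the linear range. Similar background-corrected ratios of transcription factor to peptide signal would support direct phosphorylation in vitro. If only the transcription factor signal vanishes, I'll record it as dependent on the tagged preparation.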